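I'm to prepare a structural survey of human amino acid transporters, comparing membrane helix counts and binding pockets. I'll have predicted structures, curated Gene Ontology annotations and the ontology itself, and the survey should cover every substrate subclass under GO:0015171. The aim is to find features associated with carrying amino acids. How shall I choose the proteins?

Covering every subclass means letting a tree decide who belongs. Checking the leaves doesn't check where a branch is attached, so a misplaced branch would give me well-documented intruders.

Glutamate receptors would be especially misleading. They have membrane helices and a real amino acid pocket, and I might describe a gating site as a transport site.

GO does contain wrong is_a links: its 2025-03-16 release hangs glutamate-gated ion channels (GO:0004970) below my root, although they pass inorganic ions. Filtering for curation won't stop them.

So I'll choose terms first. I'll read each populated descendant in my release and keep it only if the amino acid crosses the membrane. GO:0004970 and its descendants come out. Then I'll fetch directly annotated proteins, and check that the receptor families are absent and familiar carriers present before opening any structures.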